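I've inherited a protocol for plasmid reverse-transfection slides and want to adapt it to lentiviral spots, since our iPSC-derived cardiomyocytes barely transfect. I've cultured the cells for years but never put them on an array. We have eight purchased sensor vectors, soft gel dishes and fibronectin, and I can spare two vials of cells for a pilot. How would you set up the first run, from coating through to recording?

I'd use the first vial to test the surface and vectors, saving the second for a full array. Keep your protocol's layout, but omit the transfection reagent and work at BSL-2.

1. Check that the gels bind protein. Plain polyacrylamide needs activation, for example with sulfo-SANPAH.
2. Coat the whole gel with fibronectin at about 50 µg/mL. Cardiomyocytes barely migrate, so they don't need adhesive islands. Rehearse 0.5 to 1 mm spots with dye, since gels can spread droplets or crack on drying.
3. Spot two sensors, ideally from stocks of at least 10^8 TU/mL, neat and diluted threefold, in quadruplicate. Include blank positions to reveal spread. Dry only briefly, keep on ice and seed that day.
4. Without rinsing, gently seed about 100,000 viable cells/cm² in your usual plating medium. Dried vector largely stays put, and rinsing may spread it, though that is uncertain for cardiomyocytes. Skip polybrene, which can harm them.
5. Transduce ordinary wells with all eight vectors at an MOI of about 2 to 5, to check expression.
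6. Leave the arrays still for an hour after seeding, at room temperature, then top up the medium and incubate. First exchange it at 48 hours, then feed every two days.
7. Record around day seven, once beating is steady, at 37°C. Use 50 to 100 frames per second for calcium and about 500 for voltage, then add a known stimulus such as 100 nM isoproterenol.

If only the ordinary wells express, suspect vector loss during spotting and try adding trehalose. If the gels are the obstacle, use patterned glass, or transduce separate wells when softness is essential.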